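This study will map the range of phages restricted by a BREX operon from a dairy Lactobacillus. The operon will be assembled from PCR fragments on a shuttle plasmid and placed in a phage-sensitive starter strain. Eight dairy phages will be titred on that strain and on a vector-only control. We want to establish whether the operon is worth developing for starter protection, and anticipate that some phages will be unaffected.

Plasmid integrity will be established before any phage is classed as unaffected, because an inactivated operon would appear useless against all eight. Near-universal inactivation can occur when BrxL-mutant assemblies of the Acinetobacter sp. 394 operon on pACYC are recovered in DH10B, whereas ER2683 gives intact clones. That difference, probably but not certainly due to the host, justifies checking our own strains.

One assembly will be divided between candidate hosts, and several plasmids from each will be sequenced completely, as junction reads would miss remote defects. A host that carries an intact, active operon will receive later assemblies directly and hold the stocks. No E. coli intermediate will be assumed safe. Plasmid recovered from the starter strain used for plating will also be sequenced in full.

For each phage, protection will be the vector-only titre divided by the titre on the operon-bearing strain, from a minimum of three biological replicates. The decision on development will rest solely on cultures whose plasmid matches the design throughout.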